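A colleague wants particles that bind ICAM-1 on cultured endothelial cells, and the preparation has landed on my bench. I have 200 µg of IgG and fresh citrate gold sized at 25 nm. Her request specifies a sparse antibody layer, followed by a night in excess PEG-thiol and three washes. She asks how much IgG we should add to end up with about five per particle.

I should put a sulfur-terminated PEG linker on the IgG first, then add about ten per particle, since roughly half should stay. Plain IgG could drop below detection during her overnight treatment and washes. Laying down a sparse layer ahead of the PEG is no safeguard, because excess thiol probably replaces protein as well as filling gaps. Other groups' results vary, so this needs checking with our antibody. I will run an unlinked portion in parallel and measure the protein released from each washed batch against gel standards.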